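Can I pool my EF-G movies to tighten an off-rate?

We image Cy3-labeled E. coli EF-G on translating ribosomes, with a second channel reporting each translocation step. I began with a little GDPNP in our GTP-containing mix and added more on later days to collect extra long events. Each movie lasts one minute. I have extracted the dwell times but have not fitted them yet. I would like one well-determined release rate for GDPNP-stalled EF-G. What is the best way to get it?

Best answer: Keep the mixtures apart, because they probably do not share a release rate. Stalled EF-G appears to lose GDPNP without leaving the ribosome. Capturing GTP lets it hydrolyze and depart, whereas capturing analog renews the stall. More analog can therefore make long events several times longer as well as more common, and pooling hides this.

1. Plan for longer dwells using τ ≈ τ0(1 + aR). Here R is GDPNP:GTP, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. This guide is unvalidated, so start with a = 1 and allow a twofold margin.

2. Lower the illumination until the bleaching lifetime is about ten times your longest expected lifetime, or correct with 1/τ = 1/τobserved − 1/τbleach. Bleaching can flatten the trend. Record for several minutes and treat truncated events as censored.

3. Measure at least three ratios, such as 1:8, 1:2 and 3:1, at constant total nucleotide. Add a GTP-only control.

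4. Use your second channel to select productive visits, timing them from step to departure. Brief unproductive visits dilute the slow fraction.

5. Fit each condition by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). Above all, give every ratio its own τslow. Leave f free too, since it need not equal the analog fraction.

6. Plot both against R with confidence intervals. If only f rises, the data fit departure with analog still bound, and one rate is reasonable. If τslow also rises, exchange is supported, and each rate needs its ratio stated. Check that fluorescence stays continuous, because gaps could mean one EF-G replaced another.

7. Pick your routine mixture by counting complete long events per movie. Longer stalls and bleaching offset the benefit of more analog.

When you write this up, describe exchange as an inference from kinetics, since you are not watching the nucleotide itself.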